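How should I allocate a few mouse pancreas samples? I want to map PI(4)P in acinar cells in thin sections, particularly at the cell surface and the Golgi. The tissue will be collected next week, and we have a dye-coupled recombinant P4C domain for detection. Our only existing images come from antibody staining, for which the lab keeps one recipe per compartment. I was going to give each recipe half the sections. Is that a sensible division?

Put them all through one procedure. The digitonin-for-Golgi, saponin-for-surface rule belongs to antibodies. Recombinant SNAP-P4C can show surface, Golgi and endosomal PI(4)P together, so dividing the sections wastes tissue and prevents comparisons within a cell.

Apply 37°C PBS containing 4% paraformaldehyde and 0.2% glutaraldehyde for 20 minutes at room temperature. After two rinses, quench for 20 minutes in PBS with 50 mM ammonium chloride. Wash on ice in 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂, pH 7.2. Incubate for 45–60 minutes, still on ice, in this buffer plus 500 nM probe, 0.5% saponin and 5% BSA. Give three cold washes, then post-fix with 2% paraformaldehyde for 10 minutes on ice and 10 at room temperature. Quench, rinse and mount.

Thin tissue can be stained, but support for seeing all three pools is largely qualitative and from HeLa cells. Pilot one sample with markers for each compartment. The probe sees only unoccupied lipid, so a dark structure may still contain PI(4)P.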